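One split ATP molecule probably remains lodged in the "inactive" mutant of the enzyme RIOK1. Assays for repeated turnover can miss this, so when the mutant supports ribosome maturation, catalysis is prematurely declared unnecessary.

Similarly, a classic mutation in bacterial RNA polymerase spares most contacts with the base of the alarm molecule ppGpp. Cells tolerate DNA damage fairly well, possibly through leftover binding, whereas destroying the pocket makes them much more sensitive. In both cases, an incomplete block may be mistaken for absence.

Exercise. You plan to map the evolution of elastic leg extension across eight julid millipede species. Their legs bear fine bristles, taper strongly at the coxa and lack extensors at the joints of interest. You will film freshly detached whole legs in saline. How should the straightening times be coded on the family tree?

Solution. Any coding presumes that hydraulics has been abolished, and a partial block could leave it working. Detachment corresponds to the mutations, and retained fluid to their residual activity. Fluid-driven species would be scored as elastic, perhaps inventing a springy ancestor.

In spirostreptid millipedes, a narrow coxa apparently traps hemolymph, so bending a detached leg probably generates the pressure that reopens it. For julids this is a suspicion, to be checked in each species. Retest without the coxa, then with one joint isolated by open cuts midway along both adjoining segments. Code abrupt slowing followed by failure as "probably hydraulic". Reserve "elastic" for joints that stay fast in isolation, as stone centipede joints do, and leave species with only whole-leg films unscored.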